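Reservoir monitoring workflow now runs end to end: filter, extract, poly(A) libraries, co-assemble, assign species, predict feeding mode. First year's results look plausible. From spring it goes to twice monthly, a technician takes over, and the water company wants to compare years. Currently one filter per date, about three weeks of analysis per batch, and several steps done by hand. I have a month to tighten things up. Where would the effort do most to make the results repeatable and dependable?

Put most of the month into one scripted pipeline that maps to a frozen reference. If you co-assemble each batch afresh, the species bins shift, and that can masquerade as change between years. Mapping should also cut three weeks to a day or two.

Spend two weeks building an annotated reference from year one and wrapping the manual steps in Snakemake or Nextflow, with software, databases and classifier pinned. Rerun year one as your baseline. Before freezing it, repeat the species assignment with a second database, since genes missing from a database look unexpressed and can create or erase a seasonal switch. Report a switch only if it appears with both and fits that species' photosynthesis and digestion transcripts. Update the reference annually, or sooner if mapping rates fall, and reprocess all years together.

Use week three for sampling. Take three filters from separate water collections per date, fixing depth, time of day and volume, and preserve them within 15 minutes. If money is tight, sequence triplicates quarterly and bank the rest at -80 °C. Include a blank and an aliquot of one large RNA pool in each batch to reveal contamination and drift. Set pass criteria too, subsampling year one to find the coverage below which a species should be reported as "no call".

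In week four, have the technician run everything from your written protocol while you watch silently, then fix wherever they stumble.

Start keeping Lugol's samples as well. Cell counts, plus a few summer grazing assays, will give the water company evidence that the plausible results are also right.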